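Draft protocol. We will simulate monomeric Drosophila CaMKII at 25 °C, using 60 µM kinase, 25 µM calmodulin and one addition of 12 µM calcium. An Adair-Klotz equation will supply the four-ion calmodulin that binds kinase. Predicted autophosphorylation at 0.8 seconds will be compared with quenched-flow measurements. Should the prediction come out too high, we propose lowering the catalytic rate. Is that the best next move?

Comments. The draft treats a multistep loading process as finished at once, although its ligand is scarce and the reaction brief. Under such conditions, a carrier can spend most of its time partly filled, while the calculation credits it with full activity.

Here 12 µM calcium faces 100 µM of sites. In existing monomer models, equilibrium loading can give around 100 times more autophosphorylation than lobe-resolved kinetics, probably because the fast N-lobe and slow C-lobe are rarely occupied simultaneously. Admitting only four-ion calmodulin pulls the other way, but merely severalfold. For the fly proteins this is a suspicion, yet lowering the catalytic rate could bury a loading error in a falsely sluggish enzyme. Test the loading first.

1. Write mass-action equations for nine calmodulin states, with zero to two ions per lobe, both free and kinase-bound.
2. Conserve calcium, and confirm that all four-ion species together stay at or below 3 µM.
3. Let complexes with one loaded lobe phosphorylate, provisionally 10 to 20 times slower.
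4. Compare both versions at 0.8 seconds with the catalytic rate unchanged. If they diverge, fit only the kinetic one.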